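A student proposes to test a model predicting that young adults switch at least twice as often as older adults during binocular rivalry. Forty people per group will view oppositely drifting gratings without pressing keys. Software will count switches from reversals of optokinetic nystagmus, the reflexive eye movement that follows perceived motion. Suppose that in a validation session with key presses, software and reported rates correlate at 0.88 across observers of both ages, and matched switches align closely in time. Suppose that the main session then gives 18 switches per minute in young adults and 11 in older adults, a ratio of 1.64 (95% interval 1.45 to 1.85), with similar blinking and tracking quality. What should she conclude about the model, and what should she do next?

At face value the whole interval lies below two, so it is tempting to reject the model. But the model concerns perceptual switches, so let's see what happens to one on its way into her spreadsheet. Perception flips, the eyes follow, and the software registers a reversal. Brief percepts may be lost along the way, and stray eye movements may be counted when perception never changed.

Could older people simply have worse recordings? Similar blinking and tracking quality argue against that. Could slower key pressing matter? There are no keys in the main session. And the close timing of matched events suggests that the software does detect real switches.

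That timing tells us nothing about unmatched events, though. Nor does the correlation of 0.88 protect her, because you could add the same number to everyone's rate and leave it untouched. A ratio would change. Suppose the software adds four false switches a minute in both groups. The true rates would be fourteen and seven, exactly twofold, with equally good tracking throughout. Even about one and a half false switches a minute would bring the top of her interval to two.

What about losses? Missing the same fraction in both groups cancels out. But faster switchers have shorter percepts, which smoothing is more likely to erase. If the young really switched twenty-two times a minute and lost four, we would again see her result. I don't know that either error is happening, but both are plausible, and her interval includes neither. More participants would only tighten it around the same possible bias.

Fortunately, she already has the data to look. She should return to the validation session and count unmatched software events and unmatched key presses per minute in each age group, bearing in mind that people also miss brief switches. Then she should carry those error estimates, with their uncertainty, into the ratio.

I'm confident that young adults switch faster, but the twofold claim remains open. She should reject it only if the corrected interval still falls below two.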